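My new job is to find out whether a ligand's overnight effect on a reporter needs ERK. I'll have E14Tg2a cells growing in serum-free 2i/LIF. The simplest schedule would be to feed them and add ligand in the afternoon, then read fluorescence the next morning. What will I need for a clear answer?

Ordinarily I'd take a response in 2i as ERK-independent, but CHIR99021 lifts phospho-ERK, which rebounds after roughly 8 hours. That rebound appears to preserve Nanog autorepression, which PD0325901 alone eliminates.

I need serum/LIF with just 1 µM PD0325901, where suppression lasts 24 hours. Since outcomes depend on the lab, I'll blot phospho-ERK and total ERK in each medium 2 and 24 hours after feeding. I'll adapt cells to serum/LIF with and without PD0325901 for two passages, compare ligand with vehicle in each, and accept independence only under unbroken suppression.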